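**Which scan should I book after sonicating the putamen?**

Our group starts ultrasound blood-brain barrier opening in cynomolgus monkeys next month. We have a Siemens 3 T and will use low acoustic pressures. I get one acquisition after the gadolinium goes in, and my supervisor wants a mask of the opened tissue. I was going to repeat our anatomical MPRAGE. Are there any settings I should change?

**Best answer**

Leaked gadolinium sits still, whereas gadolinium in blood keeps moving. Exploit that with T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo, at TR 700 ms and TE around 6.4 ms. Its echo train darkens flowing blood while leakage stays bright, so draw your mask there.

Weak putamen enhancement can disappear into MPRAGE's tissue contrast. FLASH only fixes the background, leaving bright vessels to inflate your mask. Not every lab sees a benefit, so make time in an early session to compare against gradient echo.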